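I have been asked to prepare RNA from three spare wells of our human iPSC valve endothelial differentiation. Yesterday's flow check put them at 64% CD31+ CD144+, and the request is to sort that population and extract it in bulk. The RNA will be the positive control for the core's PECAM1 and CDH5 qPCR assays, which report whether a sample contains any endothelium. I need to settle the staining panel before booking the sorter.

My first question is whether the double-positive gate is enough. Even a valve protocol makes some vascular endothelium, and those cells carry CD31 and CD144 too. That matters when someone reads the bulk RNA as endocardial, because vascular genes are overstated and endocardial genes diluted. For such a job I would stain surface LEPR and CLDN5, collect the CD144+ LEPR+ CLDN5− cells, and put the CLDN5+ cells aside. I would avoid selecting on NPR3, which misses valve endothelium.

This RNA, however, only has to give a dependable signal for PECAM1 and CDH5. Both subtypes express both genes, and nobody will infer anything about valves from the result. A vascular cell is as useful here as an endocardial one, so splitting them would cost antibodies and yield without improving the control.

I will sort as requested, taking live singlets and then CD31+ CD144+ cells. After extraction I will confirm that both assays amplify, run a control without reverse transcriptase, and freeze aliquots labelled "iPSC-derived endothelium, CD31+ CD144+".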